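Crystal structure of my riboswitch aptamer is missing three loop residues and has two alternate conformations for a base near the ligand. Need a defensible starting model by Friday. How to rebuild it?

Keep the crystallographic coordinates, build only the missing loop, and treat the two base conformations as separate starting models. That is achievable by Friday and easy to defend.

Start by viewing the 2mFo-DFc and difference maps in Coot with symmetry mates displayed, and check the PDB-REDO version if there is one. Confirm that the missing residues were in the crystallised construct, since loops are often engineered.

- For the loop, graft from another chain or a structure of the same aptamer if one resolves it, superimposing on the flanking residues. Otherwise, use Rosetta FARFAR2 to generate a few hundred to a thousand models with the core fixed, letting one neighbour on each side move. Keep representatives of the best three clusters. ModeRNA is a quicker fragment-based fallback.
- For the base, make the higher-occupancy conformer your primary model, unless the ligand is partially occupied. In that case, choose the one compatible with binding, because the other may represent the empty pocket. Keep matching alternate locations for nearby atoms and waters, and select them explicitly, as preparation tools often default to A.
- For cleanup, retain well-supported Mg2+ ions and pocket waters, remove crystallisation additives, and check ligand protonation. Minimise the loop and junctions with everything else restrained, then run MolProbity for clashes, sugar puckers and backbone outliers. Check that the O3' to P distances at both joins are about 1.6 Å.

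If this is for MD, solvate and release the core restraints gradually over a few nanoseconds, then run three replicas of 50 to 100 ns per conformer. These will expose a bad pocket but won't establish populations, so keep both models if both hold their ligand contacts. A distant loop needs only one plausible conformation, whereas one near the pocket deserves testing in all three.

In the methods, list the rebuilt residues and occupancies, and describe the loop as modelled, since it was probably disordered in the crystal.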